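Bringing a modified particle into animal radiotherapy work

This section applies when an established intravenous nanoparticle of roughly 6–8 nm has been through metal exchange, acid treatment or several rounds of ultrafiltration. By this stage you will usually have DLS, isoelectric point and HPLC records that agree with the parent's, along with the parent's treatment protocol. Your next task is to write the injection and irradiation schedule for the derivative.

1. Leave the interval blank for now. Matching records do not demonstrate matching pharmacokinetics. Processing may remove the smallest particles, and kidney filtration is very sensitive to size here. DLS, with its sixth-power weighting of diameter, can miss a shift of 1–2 nm.

2. Size parent and derivative side by side by Taylor dispersion with ICP-MS detection, which follows metal mass. Fit a sum of Gaussians so that fragments do not distort the result. Each component has D = r²t/(24σ²), for capillary radius r, mean elution time t and temporal variance σ². Its diameter is kT/(3πηD), for thermal energy kT and viscosity η.

3. Always run a time course for both particles, because no size measurement establishes clearance. Use the treatment dose and intended tumor model. Allow at least three animals per point at 1, 4 and 24 hours, 7 days and the parent's interval. Assay each metal in blood, tumor, kidney, liver, spleen and tissues in the field. Use serial MRI only to fill gaps, since gadolinium loading affects its signal.

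4. Give each particle an interval at which tumor content stays high after blood and adjacent tissue levels have declined. This is the most important decision, because irradiating at peak uptake can amplify the dose to healthy tissue if particles are still circulating. Sample more closely wherever clearance happens between points.

5. Compare metal ratios in tissues with the injected ratio, since a match is consistent with stability, though not proof. Follow any rise in liver uptake with enzymes and histology to look for injury.

6. Add groups irradiated at matching intervals if the schedules differ. Otherwise timing and exposure are confounded with composition.

7. Repeat this for each new derivative. The evidence behind these rules is slim, the role of size is unconfirmed, and no universal interval exists. They do not cover intratumoral dosing and may be less important well away from the renal threshold.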